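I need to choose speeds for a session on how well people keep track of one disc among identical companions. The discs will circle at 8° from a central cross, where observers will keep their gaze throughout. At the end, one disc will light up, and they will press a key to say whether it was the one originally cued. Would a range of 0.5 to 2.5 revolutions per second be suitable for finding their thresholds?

Speeds like these would worry me if I were measuring where saccades land, because saccades to circling targets fall short even when tracking is easy. That is when a ceiling near 20°/s is worth piloting. Here, though, gaze stays on the cross and the answer is a key press, so there is no saccade to undershoot. The attentional tracking limit, usually around 2 rev/s, is the appropriate guide, and my range spans it. I'll keep these speeds, monitor fixation, and estimate each threshold from accuracy against revolution rate.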